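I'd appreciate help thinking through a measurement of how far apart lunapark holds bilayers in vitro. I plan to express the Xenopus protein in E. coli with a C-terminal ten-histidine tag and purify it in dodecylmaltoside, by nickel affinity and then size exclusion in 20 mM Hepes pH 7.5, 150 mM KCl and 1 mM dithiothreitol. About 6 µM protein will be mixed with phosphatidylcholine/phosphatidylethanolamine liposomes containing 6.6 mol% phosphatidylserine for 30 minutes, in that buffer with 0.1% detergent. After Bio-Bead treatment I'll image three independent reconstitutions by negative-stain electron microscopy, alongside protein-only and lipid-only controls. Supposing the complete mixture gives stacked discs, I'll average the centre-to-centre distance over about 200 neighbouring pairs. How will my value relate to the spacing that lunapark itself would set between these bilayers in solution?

The spacing reflects whatever bridges the discs, so it is worth asking whether the histidine tag could do that in lunapark's place. It would need substantial positive charge to grip the lipid, or metal ions to link it to other tags. Histidine's side-chain pKa is about 6 to 6.5, so at pH 7.5 the whole tag carries roughly one charge or less. That gives little attraction to 6.6% phosphatidylserine in 150 mM KCl. Size exclusion removes free nickel, and you add neither divalent metal nor chelating lipid. Tag bridging is therefore unlikely, and lunapark's much larger cytosolic domains are the natural spacers.

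Centre-to-centre distance includes one bilayer thickness, so subtract roughly 4 to 5 nm for the gap. Measure stacks seen edge-on, take the uncertainty from the three reconstitution means, and quote it no more finely than about a nanometre, since dried, stained specimens can shrink somewhat. A consistent value is then a reasonable estimate of the repeat that lunapark itself sets, perhaps a little below the fully hydrated distance.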